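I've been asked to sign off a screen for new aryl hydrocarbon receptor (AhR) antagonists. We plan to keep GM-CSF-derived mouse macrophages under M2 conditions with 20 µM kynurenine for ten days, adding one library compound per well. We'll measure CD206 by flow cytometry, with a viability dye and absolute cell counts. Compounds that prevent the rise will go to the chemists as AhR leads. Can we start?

Poisons posing as hits are the obvious fear, but the dye and counts will expose them.

What bothers me more is that our stimulus is a metabolic substrate, left with cells for a long time. Given days, cells can turn such a substance into something with a receptor of its own. A slow response may then belong to the product, and anything that interrupts its manufacture will look like an antagonist of the original.

Macrophages carry kynurenine through kynurenine 3-monooxygenase (KMO) and kynureninase to quinolinate. An inhibitor of either enzyme would score as an AhR lead, while an excellent AhR antagonist might score nothing. The chemists could spend months optimising against the wrong protein.

So we can't start yet. A CD206 rise on this timescale is most likely quinolinate's work, through NMDA receptors, loss of Foxo1 and release of PPARγ, although the receptor assignment rests mainly on drugs and AhR could still contribute. I'll run a pilot with vehicle, 20 µM kynurenine and 20 µM quinolinate, each with and without the KMO inhibitor UPF648, reading at days six and ten. Mass spectrometry of cells and medium must confirm that the inhibitor lowers quinolinate production. If kynurenine loses its effect while quinolinate keeps it, this assay depends on conversion, and I'll move the antagonist screen to a direct AhR reporter.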